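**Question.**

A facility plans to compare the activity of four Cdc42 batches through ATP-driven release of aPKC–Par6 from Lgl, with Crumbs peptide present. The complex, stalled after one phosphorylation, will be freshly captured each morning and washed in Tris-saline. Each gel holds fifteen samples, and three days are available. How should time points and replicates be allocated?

**Model answer.** Replication helps only if the assay responds to Cdc42, and this one begins with a separation. Such steps can dislodge weakly held components along with their intended targets. EDTA, used to split ribosomes, also frees some ribosomal proteins, which then seem never to have belonged.

Here isolation probably removes the kinase's ADP, whose slow exit Cdc42 and Crumbs appear to promote. ATP alone then releases about 80% in 2.5 minutes. Extra replicates would merely give a poor batch a more confident pass.

Begin each day by restoring the stalled state with 10 µM ADP and 10 mM MgCl2, allowing a provisional 15 minutes. Run all four batches at 16 °C, adding 100 µM ATP immediately after the regulators. Sample at 0, 2.5, 5, 10 and 15 minutes, and compare initial rates, treating each day as one replicate. Reserve a third gel daily for ATP alone, with and without preloading, and a known active batch. Accept the day's comparison only if loading suppresses release and that batch restores it.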